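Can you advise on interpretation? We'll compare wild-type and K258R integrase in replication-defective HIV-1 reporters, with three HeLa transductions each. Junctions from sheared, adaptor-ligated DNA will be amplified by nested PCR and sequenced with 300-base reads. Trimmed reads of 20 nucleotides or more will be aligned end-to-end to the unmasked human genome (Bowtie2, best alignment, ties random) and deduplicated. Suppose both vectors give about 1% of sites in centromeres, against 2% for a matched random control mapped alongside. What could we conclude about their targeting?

I start from what ordinary integration mapping relies on, which is flanking sequence unique enough to identify one locus. Centromeric alpha satellite often lacks that property, so many reads will be assigned to an arbitrary copy. But the score here only asks whether a site is centromeric. A satellite read that ties among many positions will almost always tie among other centromeric positions, so its coordinate can be wrong while its category is right. Keeping ties and leaving the genome unmasked preserves those reads.

To manufacture the depletion, mapping would have to lose half the viral centromeric reads while sparing the control's. Differences between HeLa satellites and the reference could lose some real reads, but Bowtie2 tolerates modest divergence and has many similar copies to choose from. A selective loss of half seems unlikely, and the control shares the reference's gaps and ambiguities.

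I also wonder about the 20-nucleotide minimum, because very short flanks are easier to misplace. With sheared DNA and 300-base reads, they should be a minority, and roughly random misplacement would pull the result towards the control value. Random tie-breaking can likewise scatter PCR copies of one junction so that they escape deduplication by coordinate. That would inflate the centromeric counts, so it cannot explain a deficit, although the true fraction could be somewhat below 1%. To hide a large mutant preference, it would have to inflate wild type far more than K258R despite identical processing. Collapsing duplicates by sequence before alignment would tighten the absolute figure.

I would conclude that both vectors integrate in centromeres less often than chance, at about half the random expectation as measured, consistent with HIV-1's preference for active genes. K258R shows no sign of substantial centromeric retargeting in these cells. That leaves open small differences, or changes elsewhere in the genome, and does not identify which individual repeat copies were hit.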